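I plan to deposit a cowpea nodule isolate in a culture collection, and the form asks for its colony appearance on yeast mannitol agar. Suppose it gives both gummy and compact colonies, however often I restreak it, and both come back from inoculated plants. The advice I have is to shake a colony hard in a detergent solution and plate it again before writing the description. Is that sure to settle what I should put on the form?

Yes, it is worth doing, though it is not sure to settle the matter. Without it, you risk depositing two bacteria under one name. In soybean nodule isolates, two distinct organisms can stay together through single-colony picks and nodule passage, even when one cannot nodulate alone. That knowledge comes from soybean, but I would treat your cowpea culture as a suspected mixture too.

Vortexing in sodium deoxycholate has separated such partners after streaking failed. It has not been compared directly with plain buffer, which might do as well, so include both.

1. Try several dilute concentrations of sodium deoxycholate in buffer, and choose one that both colony types survive. Take most care here, because killing one partner looks just like purification.
2. Pick a single colony and restreak part of it as a control.
3. Suspend half of the remainder in buffered deoxycholate and half in buffer alone. Vortex both at maximum speed for five minutes.
4. Dilution-plate both suspensions and incubate for at least a week, so that slow growers can appear.
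5. Replate several gummy and several compact colonies to see whether each gives only its own kind.
6. Compare their BOX-PCR DNA fingerprints.

Types that breed true and have clear, reproducible fingerprint differences indicate a mixture. Stable types with matching fingerprints suggest variants of one strain. If one type vanishes only with detergent, lower the concentration and repeat. If plain buffer separates them, leave out the detergent from then on.

If colonies still give both types, dispersal may have failed, so write "two colony types, purity unresolved." Write "dimorphic" only when both forms arise from a microscopically verified single cell and match genetically. If you recover two different organisms, identify each, repeat any measurements made on the original culture, and deposit them separately.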